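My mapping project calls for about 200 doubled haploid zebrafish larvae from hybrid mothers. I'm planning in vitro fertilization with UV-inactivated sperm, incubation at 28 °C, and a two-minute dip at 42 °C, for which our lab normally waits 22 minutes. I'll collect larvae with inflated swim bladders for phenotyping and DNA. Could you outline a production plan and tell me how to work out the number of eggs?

Your most important choice is when the dip begins. An inherited time can double the genome and still miss the short spell, at 18 minutes, when zygotes best withstand the heat. With that start, about three in five doubled haploids that look normal at one day inflate a swim bladder. At 12 or 24 minutes, it is nearer two in five. Those fractions leave out all earlier losses, so they can't give you an egg number, and more larvae per egg is still only a possibility. Find out as follows.

1. Take an unshocked batch at 28 °C, fix a sample every two minutes, and stain the DNA. Note when pronuclear fusion finishes. The favorable time roughly coincides with this stage, but treat that as a guide only.

2. Activate each of several clutches all at once with the irradiated sperm, starting a timer as you add water. Separate each clutch into six equal, counted portions.

3. Hold the portions at 28 °C and start their dips at 12, 16, 18, 20, 22 and 24 minutes. Give each two minutes at 42 °C, then return it to 28 °C. Don't vary these conditions, because the benefit may not carry over to others.

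4. Watch the early cleavages. A reasonable first rule is to retain embryos that pause at either one or two cells and then divide evenly. The kind of pause won't by itself identify the healthy ones. Discard those that never pause, divide unevenly or show acellular patches.

5. Count normal embryos at one day and larvae with swim bladders at about five days. Make chromosome spreads from a sample to check diploidy, and use your mapping markers to check for homozygosity and the absence of paternal alleles.

6. For each time, calculate yield as doubled haploids with swim bladders divided by eggs dipped, and see whether the ranking repeats across clutches.

Adopt 18 minutes or an adjacent time if its yield is highest, and otherwise remain at 22. Then divide 200 by the chosen time's yield and collect that many eggs, with a margin for poor clutches.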